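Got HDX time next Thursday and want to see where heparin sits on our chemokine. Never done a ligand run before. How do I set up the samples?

Run the chemokine with and without a size-defined heparin fragment, such as dp8, because full-length heparin often precipitates chemokines. Start with 20 µM protein and 100 µM fragment, incubate for 30 minutes, then dilute tenfold into matched D2O buffer with 100 to 150 mM NaCl. That gives about 90% occupancy for a 1 µM Kd. For weaker binding, add fragment to the D2O too.

Label in triplicate for 10 seconds, 1 minute, 10 minutes and 1 hour, and include undeuterated references. Quench ice-cold to pH 2.5, with final concentrations of 2 M guanidine and 200 mM TCEP for the disulfides.

Before Thursday, check the complex's peptide coverage, and try dp4 or dp6 if it clouds. Heparin promotes chemokine oligomerization, so some protection may mark protein interfaces.

If you only have full-length heparin, titrate from about five proteins per chain, since even equimolar heparin can cause blanket protection and peptide loss. This varies between systems, so check coverage and 10-second uptake at each ratio.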